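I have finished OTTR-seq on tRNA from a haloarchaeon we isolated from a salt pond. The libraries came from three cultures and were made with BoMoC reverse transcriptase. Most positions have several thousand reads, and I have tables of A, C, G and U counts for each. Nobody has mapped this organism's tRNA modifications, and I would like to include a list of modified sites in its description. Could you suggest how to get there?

Make the required mismatch rate depend on the reference base. Unmodified G and C often exceed 5% in these libraries, so a flat 5% rule would pad your list. At your depth, the noisier ones also pass significance tests, and they recur across cultures.

1. Set precursor reads aside. At each mature position, calculate k/n, where k counts non-reference reads and n is coverage.
2. For each reference base, take the 75th percentile of its rates as background t.
3. Calculate p = BetaCDF(t; k + 1, n − k + 1) and apply Benjamini–Hochberg adjustment.
4. For high confidence, require adjusted p < 0.05 and **a rate above 10% at G/C or above 5% at A/U**. List weaker significant sites as moderate-confidence.
5. Remove recurring shadows near strong sites or in short repeats, using mapped tRNAs as guides. Neighbors such as 57 and 58 can both be real.

These cutoffs are empirical and have no independently measured error rate. Plot each base's rates on a log scale, raising its cutoff if much of the background exceeds it. Check that expected signals such as G26 and G37 appear, and state that pseudouridine and ribose methylations will mostly be missed.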